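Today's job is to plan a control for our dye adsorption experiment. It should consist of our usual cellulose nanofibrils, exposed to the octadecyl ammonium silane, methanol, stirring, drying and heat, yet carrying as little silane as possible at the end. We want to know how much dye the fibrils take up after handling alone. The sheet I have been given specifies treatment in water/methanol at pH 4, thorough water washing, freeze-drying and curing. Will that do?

Washing with water before curing leaves essentially none of this silane after a pH 4 treatment, in one kind of cellulose nanofibril at the least. If I were making the cationic adsorbent itself, I would therefore react at pH 8 for 24 h, which gives those fibrils a positive charge and silane that resists washing.

But my sample is supposed to finish without silane. Low retention is exactly what I need, and raising the pH would risk coating my control.

I will match the main preparation's solvent amounts, stirring time and oven schedule. The order matters, so I will complete the water washes before any heating. I cannot assume that the silane would still come off after a cure.

As routine confirmation, I will give the control the same final water and ethanol washes as the main sample and overlay its infrared spectrum on that of untreated fibrils. I want no added intensity near 2850 or 1467 cm⁻¹. I am following the sheet as written, at pH 4.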